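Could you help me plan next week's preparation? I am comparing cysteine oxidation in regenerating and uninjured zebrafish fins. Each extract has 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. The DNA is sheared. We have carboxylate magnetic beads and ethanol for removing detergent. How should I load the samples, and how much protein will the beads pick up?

Load them just as they are, and count on about nine tenths or better. SP3 bead protocols usually specify pH 7 or higher, but neutralizing your extracts is unnecessary. Ethanol appears to deposit denatured protein on the beads despite their like charges, and your alkylating agent is compatible.

Mix each extract with 40 µl of beads at 50 µg/µl for five minutes. Add 400 µl of absolute ethanol, shake for five minutes, and magnetize for two. Experience here is mainly mammalian, so first compare one fin supernatant with equivalent input on a gel.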